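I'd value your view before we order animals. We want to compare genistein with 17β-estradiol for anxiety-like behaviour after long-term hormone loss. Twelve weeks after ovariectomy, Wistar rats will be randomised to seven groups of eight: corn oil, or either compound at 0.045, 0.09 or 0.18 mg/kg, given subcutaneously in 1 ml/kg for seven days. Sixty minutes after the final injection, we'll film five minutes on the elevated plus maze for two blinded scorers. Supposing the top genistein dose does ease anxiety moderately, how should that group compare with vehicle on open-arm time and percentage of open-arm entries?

Let's start with the amounts. A rat of roughly 300 g gets 54 µg of genistein in 0.3 ml of oil at the top dose. The two compounds have almost identical molecular weights, so our doses are nearly equimolar, but genistein is the weaker estrogen. Estradiol may therefore plateau while genistein's effect is still rising. Oil releases drug over hours or longer, but with seven daily doses we aren't relying on the last 60 minutes.

Could we run out of room on the maze? As a rough guess, vehicle rats will spend 30 to 45 of their 300 seconds on the open arms. That low baseline could hide increased anxiety, but it leaves plenty of room for relief.

Could extra movement pass for calmness? Suppose a rat makes three open entries out of twelve. If it simply moves a third more, we get four out of sixteen, still 25%, with shorter visits and little change in open-arm time. Reaching 40% takes a shift in preference. Marked stimulation could make arm choice indiscriminate, but that is unlikely at this small dose, and we can check closed-arm entries on the same films.

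So we should expect the 0.18 mg/kg genistein group to exceed vehicle on both measures. For illustration, a moderate effect might give roughly 60 to 80 seconds against 30 to 45, and 35 to 40% open entries against 25%, with overlap between individuals and similar closed-arm entries. None of these concerns calls for changing the design before ordering.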